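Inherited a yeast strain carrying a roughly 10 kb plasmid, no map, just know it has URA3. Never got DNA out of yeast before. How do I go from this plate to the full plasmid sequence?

Rescue the plasmid into E. coli, then order whole-plasmid nanopore sequencing, which needs no map or primers. Direct yeast preps are usually too dilute and dirty.

- Grow a colony overnight at 30°C in 5 mL of medium lacking uracil.
- Use a Zymoprep yeast plasmid kit, or vortex the pellet with 0.5 mm glass beads in miniprep resuspension buffer for five minutes, then finish the miniprep normally.
- Transform 2 to 5 µL into highly competent E. coli and plate everything on ampicillin, the usual marker. Expect few colonies.
- Miniprep and sequence two or three, in case there are multiple plasmids.

If nothing grows, try electroporation and kanamycin. The plasmid may lack a bacterial origin, in which case try amplifying the whole circle from your yeast prep with PrimeSTAR GXL and sequencing the long band. Use URA3 primers either back to back or facing each other about 130 bp apart, which also recovers the sequence under them. Otherwise, sequence total yeast DNA and assemble it from that. Freeze a glycerol stock of the yeast first.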